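Assays of crude yeast membranes are meant to measure how fast the proton pump Pma1 works. Starving the cells reduces its activity, and storing the membranes frozen reduces it further. After both, the pump may be undetectable despite plentiful membrane protein.

Chromatographers face a comparable loss when they chill extracts of greasy carotenoid esters awaiting injection. The signal dwindles, probably through crystallisation, and the pigment is underestimated. The mechanisms differ, but each time conventional temperature handling selectively removes what was to be measured.

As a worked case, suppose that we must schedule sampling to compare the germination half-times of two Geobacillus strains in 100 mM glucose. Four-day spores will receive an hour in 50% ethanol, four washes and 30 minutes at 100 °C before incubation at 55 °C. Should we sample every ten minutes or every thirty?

Either schedule presumes that the activity outlasts its preparation, which the survival of the bulk material cannot guarantee. Ethanol precedes heat here as starvation precedes freezing in yeast, and the sugar response, like the pigment, could drop out unnoticed. Two flat curves would conceal any difference between strains.

Unlike the yeast losses, however, this one is not an accumulation of two harms. Ethanol and heat each activate these spores, yet ethanol followed by heat leaves four-hour germination at 5% or less, so neither schedule would yield a half-time. Keep the ethanol and four washes, and delete the boiling. Score 100–150 spores at zero and four hours to confirm that both strains respond, and only then pilot the sampling interval.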